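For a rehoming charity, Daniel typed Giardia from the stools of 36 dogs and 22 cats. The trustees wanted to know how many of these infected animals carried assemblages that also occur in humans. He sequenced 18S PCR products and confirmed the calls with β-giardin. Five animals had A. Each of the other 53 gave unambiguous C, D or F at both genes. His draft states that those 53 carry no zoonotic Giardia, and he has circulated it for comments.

Most people would do as Daniel did, confirming the first gene with a second and stopping when they match. That establishes the assemblage he saw, but it cannot exclude another. Each PCR can preferentially copy one component of a mixed infection, and these two frequently overlook B. A cat with both F and B can therefore yield two flawless F traces.

The essential correction is to reclassify the 53 animals as undetermined. They stay there until testing capable of exposing the missing assemblages succeeds.

Daniel should first confirm that his 18S screen spans the 5′ sites that distinguish F. He should then run glutamate dehydrogenase (GDH) on all 58 extracts, however settled they look. Many reactions may fail, but GDH earns its place by picking up infections the other loci leave out. He could also try triose-phosphate isomerase or assemblage-specific PCRs, checking what they add.

Next, he should list everything found in each animal. Two F calls and one B call indicate a probable mixture of F and B. Unexpected calls need repeating, as recombination or contamination could also explain them. A dependable A or B at any locus makes the animal a "yes". It becomes a "no", in the sense of none detected, only after successful assays able to find both A and B in mixtures. An empty GDH lane leaves it undetermined.

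Because these biases are thinly documented and can vary with primers, he should assess his own panel. Within each host species, he should calculate, for every assay and assemblage, the number of samples that assay detected divided by the number any assay detected. The ratio is optimistic, since it omits infections nobody found, and testing prepared DNA mixtures is more direct. Other laboratories' rates should not be used to adjust his count.

Meanwhile, the trustees should hear that at least five of 58 animals carry potentially zoonotic Giardia, that 53 are undetermined, and that carriage does not demonstrate spread to people.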